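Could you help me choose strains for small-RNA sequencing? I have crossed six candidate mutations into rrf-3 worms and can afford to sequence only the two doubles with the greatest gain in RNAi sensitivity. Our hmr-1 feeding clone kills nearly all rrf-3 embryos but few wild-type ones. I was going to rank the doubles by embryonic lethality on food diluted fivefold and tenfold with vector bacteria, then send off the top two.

Those doses could leave you ranking background deaths. With a clone this weak, rrf-3 may barely cross the lethal threshold, and substituting one-third vector could restore almost all hatching. That window is uncertain for hmr-1, so first test rrf-3 on density-matched mixtures containing 100%, 85%, 75%, 67% and 50% RNAi culture. Go lower only if lethality stays high. Use the strongest mixture giving about 5–20% lethality, which leaves room for gains. Run doubles, singles and vector-only controls on one plate batch, and sequence the doubles that most exceed both their parents.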